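A brightly labelled tube of virus-like particles might persuade you that the particles took up your dye. Yet when dye is coupled to surface amines, a minority of cell-derived vesicles in the preparation can take nearly all of it. A bulk reading adds up everything that responds, whatever you wrote on the tube.

Take that thought to a fish laboratory.

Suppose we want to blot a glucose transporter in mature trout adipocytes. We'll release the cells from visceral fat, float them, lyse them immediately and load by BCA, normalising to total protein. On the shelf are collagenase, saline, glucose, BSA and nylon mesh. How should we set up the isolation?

Our protein assay is also a bulk reading, so any passenger protein will swell it. The fat cells correspond to the particles, and BSA to the vesicles. We would load too little cell protein and underestimate the transporter.

In standard adipocyte isolations, BSA remains even after three extra washes, and can bind antibodies at 60–65 kDa, close to GLUT4. For trout, that is a suspicion to test. Happily, vesicles arrive uninvited, whereas albumin is our choice. So plan on leaving it out of both digest and washes. The limited evidence suggests no cost in yield, but divide your first sample and isolate it both ways. Count the cells, probe for BSA, and distrust any transporter band that follows the albumin.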